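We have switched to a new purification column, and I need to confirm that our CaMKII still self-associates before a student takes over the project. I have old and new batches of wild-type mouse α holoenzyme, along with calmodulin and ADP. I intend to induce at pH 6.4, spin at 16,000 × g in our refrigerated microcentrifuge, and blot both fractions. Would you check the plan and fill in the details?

A pellet reveals only those clusters that sediment at the force applied. That matters for CaMKIIβ, whose clusters settle slowly and need 100,000 × g for reliable detection. Both of your batches are α, whose clusters come down at 16,000 × g while free holoenzymes stay dissolved, so keep your planned spin.

Start with stocks cleared of existing aggregates. Dilute each to 0.5 µM in low-salt buffer at pH 6.4 with 10 mM MgCl2, 2 mM CaCl2, 1 mM ADP and 1 µM calmodulin, and allow 5 min at room temperature. Pair each reaction with an EGTA control at pH 7.4 lacking calcium, calmodulin and ADP.

Centrifuge equal volumes at 16,000 × g for 30 min at 4 °C. Blot matching proportions of the fractions, and divide the pellet signal by the sum of pellet and supernatant. Record the induced fraction, control fraction and their ratio over several repeats, with the batches side by side. The new batch passes if its background is low and its induced increase resembles that of the old one.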